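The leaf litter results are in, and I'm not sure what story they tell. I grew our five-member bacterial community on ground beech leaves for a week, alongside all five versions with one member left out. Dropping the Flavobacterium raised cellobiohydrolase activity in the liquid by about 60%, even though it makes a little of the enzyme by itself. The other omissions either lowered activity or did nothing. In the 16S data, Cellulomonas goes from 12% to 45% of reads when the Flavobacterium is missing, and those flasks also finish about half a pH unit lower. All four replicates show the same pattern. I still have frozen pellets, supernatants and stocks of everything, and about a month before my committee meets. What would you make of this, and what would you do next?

My best bet is that the Flavobacterium holds back Cellulomonas, probably your main producer, and removing it lets Cellulomonas expand. It may compete for nutrients or consume the sugars Cellulomonas releases. Making a little enzyme itself is quite compatible with that, and the lower pH could simply reflect more sugar being converted to acid.

However, reads are proportions. Removing a dominant member raises everyone else's share, although the Flavobacterium would need to have made up about 73% of reads to explain this rise alone. Also, a nearly fourfold rise in share with only 60% more activity doesn't establish that its neighbours alter its secretion, since secreted activity can level off with density even in pure culture, and cellulases stick to litter.

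This week, run Cellulomonas-specific qPCR on the pellets, or total 16S qPCR combined with your read fractions, to get copies per flask. More Cellulomonas supports competitive release, while unchanged numbers point towards altered production or enzyme survival. Reassay the supernatants in strong buffer at one pH, with an alkaline stop if you use a methylumbelliferyl substrate, since its fluorescence depends on pH. Also mix full-community and dropout supernatants equally and incubate for a few hours alongside unmixed controls. Activity below their average suggests inhibition or proteolysis.

Start new cultures at the same time, with four replicates each of the full community, the Flavobacterium dropout, the Cellulomonas dropout, the double dropout, Cellulomonas alone and the pair. Include the first two with 50 mM MOPS as well, at your usual starting pH if it is near neutral. If removing the Flavobacterium no longer helps when Cellulomonas is absent, you have good evidence that the effect runs through Cellulomonas. If buffering abolishes it, follow up pH. Sample on days 2, 4 and 7, and assay whole slurry as well as liquid, in case the enzyme has merely shifted off the leaves.

That leaves time for one repeat. If you later ask whether Cellulomonas numbers explain the size of the rise, grow it alone to a range of final densities, with litter and harvest time fixed, and read its expected activity from that curve instead of scaling per cell. Even if the mechanism stays open, you can show your committee that removing a weak producer consistently raises the community's soluble activity.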